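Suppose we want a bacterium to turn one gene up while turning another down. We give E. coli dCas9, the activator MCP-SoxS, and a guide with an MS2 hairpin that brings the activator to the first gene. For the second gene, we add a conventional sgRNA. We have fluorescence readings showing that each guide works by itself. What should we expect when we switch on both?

We may lose most of our activation. The conventional guide seems to win the contest for dCas9, and it needs no DNA target to do so. So we build both guides on an identical MS2 scaffold and let location decide their roles. About 81 bases upstream of the transcription start, a guide activates. Downstream of the promoter, it represses, even with SoxS attached. Labs disagree on how much this matters, so check by inducing a targetless version of your repressor. If activation drops, turn that guide down and confirm that the real one still represses.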